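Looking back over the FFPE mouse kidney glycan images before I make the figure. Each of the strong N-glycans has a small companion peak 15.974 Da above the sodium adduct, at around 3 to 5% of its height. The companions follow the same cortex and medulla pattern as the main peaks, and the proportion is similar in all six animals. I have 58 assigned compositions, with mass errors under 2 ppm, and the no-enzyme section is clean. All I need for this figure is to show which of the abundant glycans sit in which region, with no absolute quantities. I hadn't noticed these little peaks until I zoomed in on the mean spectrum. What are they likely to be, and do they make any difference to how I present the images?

They are almost certainly potassium adducts of the same glycans, and they make no real difference to your figure. Potassium is 15.974 Da heavier than sodium, and a few percent is ordinary with residual salts from tissue, buffers or glass. An extra oxygen, as in hexose versus fucose or NeuGc versus NeuAc, would add 15.995 Da, which your mass accuracy distinguishes. The matching distributions and steady proportion across animals fit too.

Go ahead with the sodium adduct images, using the same normalisation throughout and a consistent intensity scale for each glycan across animals. Summing the two adducts would add very little signal and wouldn't change the cortex and medulla pattern.

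Keep the extraction windows narrow, around 5 ppm either side if your peak widths allow, because the potassium adduct of a fucosylated glycan sits only 0.021 Da below the sodium adduct of the composition with a hexose in place of that fucose. That mainly matters for weak peaks, and there's no need to count the companions as extra glycans.

A line in the legend or methods covers it: "N-glycans are shown as [M+Na]+ ions. Minor peaks consistent with [M+K]+ (3 to 5% of the sodium adduct intensity) had matching distributions and were not included."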